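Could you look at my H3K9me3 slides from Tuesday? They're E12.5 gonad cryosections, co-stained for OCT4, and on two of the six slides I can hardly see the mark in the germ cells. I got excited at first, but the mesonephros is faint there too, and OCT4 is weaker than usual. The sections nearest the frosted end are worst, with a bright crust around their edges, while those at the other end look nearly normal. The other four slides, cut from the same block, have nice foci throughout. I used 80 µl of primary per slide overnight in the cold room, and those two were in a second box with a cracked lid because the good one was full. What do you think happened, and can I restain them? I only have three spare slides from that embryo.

Those two slides almost certainly dried out overnight under the cracked lid. The crusted edges and the gradient along the slide fit, and the faint mesonephros and OCT4 argue against a germ cell effect. A tilted box may also have drained antibody away from the frosted end.

You can restain, but drying damage is often permanent, so leave both out of any intensity measurements. I would do this:

1. Image the four good slides first. If they cover what you need, keep your spares.
2. If you need more sections, soak the coverslips off one damaged slide in PBS, letting them slide away unaided. Wash three times for 10 minutes in PBS with 0.1% Triton, block for an hour, and repeat the same primaries and secondaries.
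3. Check the mesonephros. If crisp foci return, the slide is usable for describing the pattern, so treat the second likewise. If not, stain one spare, ideally after testing your setup on less precious tissue.

Next time, use 150 to 200 µl inside a hydrophobic pen ring, or lay a Parafilm strip over your 80 µl. Keep the slides level above wet towels in a sealed box, away from the cold room fan. A clip-top food container works well, and each section should still be under liquid in the morning.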